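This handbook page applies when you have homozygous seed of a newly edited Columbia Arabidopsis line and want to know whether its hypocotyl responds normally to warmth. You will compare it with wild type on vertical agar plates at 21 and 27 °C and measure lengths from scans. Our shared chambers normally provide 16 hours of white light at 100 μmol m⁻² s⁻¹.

1. At these settings, grow all plates at 21 °C for four days, then shift half to 27 °C for four more, because wild type warmed from germination barely responds.
2. If warming must start at germination, use about 10 μmol m⁻² s⁻¹ or try eight-hour days, since either can permit a strong response.
3. Pilot wild type and cry1, because chambers differ. Weak wild-type and strong cry1 responses call for dimming or cool pre-growth.
4. Do not require cry1 to respond more, because its percent increase can fall below wild type's after either adjustment.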